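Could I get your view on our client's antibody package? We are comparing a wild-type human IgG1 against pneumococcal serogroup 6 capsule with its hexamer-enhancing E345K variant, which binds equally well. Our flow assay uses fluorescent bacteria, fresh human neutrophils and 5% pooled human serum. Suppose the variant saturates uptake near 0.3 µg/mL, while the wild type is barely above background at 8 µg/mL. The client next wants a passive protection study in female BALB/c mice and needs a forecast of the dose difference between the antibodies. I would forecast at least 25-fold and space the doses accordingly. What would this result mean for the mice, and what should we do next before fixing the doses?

The ratio of 8 to 0.3 µg/mL is about 27, and since it compares a barely active concentration with a saturating one, the gap in the assay is probably larger still. Equal binding excludes affinity as the cause. Adherent bacteria could inflate the fluorescence, and pooled serum may contain anticapsular antibody, but both arms share these conditions, and neither readily explains so large a separation. Improved C1q recruitment and C3 deposition is the natural reading.

The forecast, however, also assumes that the wild type will remain nearly inactive in an animal. The assay offers only neutrophils and diluted complement, conditions under which an antibody that clusters poorly may fall below the opsonisation threshold. A mouse supplies undiluted plasma, liver and spleen macrophages, and many hours for clearance. Human IgG1 engages mouse Fc gamma receptors well, and capsule antibody can also agglutinate bacteria. These routes require no enhanced hexamer formation. Moreover, 100 µg per mouse gives initial plasma levels of tens of µg/mL, beyond the stated wild-type concentration.

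The variant could lose ground at the same time. Classical pathway activity is comparatively weak in laboratory mice, so an advantage measured with human complement need not transfer intact. Low terminal component levels in females matter little, because pneumococci are cleared by opsonisation rather than lysis. Faster elimination of the variant is possible, but is unlikely to dominate an acute challenge.

Some advantage should survive, since mouse C3 does contribute to clearance. Nevertheless, the main differences favour compression, and doses offset 25-fold could leave the wild type fully protective and the variant ineffective throughout, yielding no ratio.

Forecast a variant advantage of a few-fold, probably under tenfold, and do not promise 25-fold. Confidence is fairly high that the gap will shrink, but low on its exact size. Next, replace the offset spacing with one shared threefold series for both antibodies, approximately 3, 10, 30, 100 and 300 µg per mouse, with an isotype control, and estimate the ratio from the two protection curves.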